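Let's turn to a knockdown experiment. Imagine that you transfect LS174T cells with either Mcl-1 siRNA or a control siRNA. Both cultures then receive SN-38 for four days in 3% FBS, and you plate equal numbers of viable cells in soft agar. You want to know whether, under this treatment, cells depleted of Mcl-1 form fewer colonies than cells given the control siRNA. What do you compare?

Agar counts can reflect the serum cells received before harvest. LS174T seems, on casual evidence alone, to form colonies poorly after about five days in 3% FBS, although it forms them after culture in 10%. You would therefore need an untreated 10% control to claim that a drug lifts growth above the line's normal level. But look at our question. Both arms share the drug and the serum, and we ask only what knockdown does under those conditions. Normal ability never enters the claim. Confirm the knockdown, compare the two siRNA arms directly, and report the difference for this treatment.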